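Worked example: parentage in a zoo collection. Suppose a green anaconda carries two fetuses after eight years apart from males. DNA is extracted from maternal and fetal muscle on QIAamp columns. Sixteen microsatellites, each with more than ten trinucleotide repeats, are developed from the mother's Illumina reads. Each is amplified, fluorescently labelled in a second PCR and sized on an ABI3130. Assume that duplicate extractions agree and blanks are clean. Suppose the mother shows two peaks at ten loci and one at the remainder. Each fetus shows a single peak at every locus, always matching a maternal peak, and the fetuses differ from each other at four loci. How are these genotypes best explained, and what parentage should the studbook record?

Your information lies in the ten loci where the mother is heterozygous. Each fetus has just one of her two alleles at all ten, so neither is her clone. Their differing at four loci fits separate meiotic products, for which you would expect about five differences.

Snakes can store sperm, so eight years of isolation is not quite proof, and it is fair to ask whether a father could be hidden by sharing her alleles at poorly variable markers. Even a male with exactly her genotype would match the egg's allele only half the time at each informative locus. Assuming independent loci, that gives about one chance in a thousand for one fetus and one in a million for both. A homozygous male could do better at some loci, but he would need both alleles at the four where the fetuses differ. Her own heterozygosity also shows that these markers do vary. Chance sharing is therefore not a credible explanation.

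Paternal alleles might instead have failed to amplify. However, muscle gives ample DNA, duplicate extractions agree, and the same method detects both maternal alleles, which argues against random dropout. Inherited null alleles would have to occur across many separate loci with primers designed for this very species, which is also very unlikely.

The genotypes are best explained by facultative parthenogenesis, with each fetus developing from a separate meiotic egg. Terminal fusion automixis, in which the egg reunites with its second polar body, is the usual interpretation, although these markers cannot distinguish it from duplication of the egg's genome, and single peaks do not measure ploidy. You should record both fetuses as parthenogenetic offspring of this female, with no sire rather than an unknown sire, noting the sixteen-locus evidence.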